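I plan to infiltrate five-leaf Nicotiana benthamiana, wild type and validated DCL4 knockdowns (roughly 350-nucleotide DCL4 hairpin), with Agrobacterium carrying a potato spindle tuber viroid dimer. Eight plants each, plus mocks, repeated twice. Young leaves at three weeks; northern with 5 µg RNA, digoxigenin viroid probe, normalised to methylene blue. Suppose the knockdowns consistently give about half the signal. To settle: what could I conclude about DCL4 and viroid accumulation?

The result would indicate that normal DCL4 levels favour viroid accumulation, since knockdown roughly halves viroid RNA in young leaves at three weeks. This is the opposite of what is expected if DCL4 simply acts as a defence against the viroid.

Could small RNAs from the hairpin silence the viroid directly? That needs extensive complementarity. About 330 hairpin windows against about 360 viroid positions, in both orientations, give roughly 240,000 comparisons, against some four trillion possible 21-mers. The chance of a perfect match is therefore roughly one in twenty million, and remains well below 1% allowing three mismatches. This is not a credible explanation.

A consistent twofold difference across eight plants per genotype and repeat experiments is within a northern's ability to measure. Methylene blue corrects for loading and transfer, and the mocks establish probe specificity.

One plausible mechanism is that DCL4 competes for viroid RNA with DCL2 and DCL3, whose processing suppresses the viroid more effectively. The blot establishes the effect on accumulation, while combined knockdowns would test that explanation.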